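Faint antibody staining of a plant cell wall suggests that the target sugar is scarce. Yet a high-salt wash can produce the same picture, probably by weakening antibody binding.

Likewise, slow iron-sulfur cluster assembly in a mass spectrometer suggests a poor enzyme, although the acetate spray buffer slows it, possibly by competing for iron. Each reading partly reflects an abundant background chemical.

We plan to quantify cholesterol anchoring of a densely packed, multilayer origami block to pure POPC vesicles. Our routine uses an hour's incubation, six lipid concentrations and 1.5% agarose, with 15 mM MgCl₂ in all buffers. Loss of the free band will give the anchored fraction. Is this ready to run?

Match the parts:

| Case | Background | Misreading |
|---|---|---|
| Staining | Salt | Scarce target |
| Assembly | Acetate | Slow enzyme |
| Origami | Magnesium | Strong anchoring |

Magnesium can bridge flat origami to DOPC/DOPE headgroups, inflating binding. For this block and lipid that is only a suspicion, and other laboratories' findings are mixed. The plan first needs anchor-free blocks, tested at the highest lipid concentration with and without magnesium.

Remove it from sample, vesicles, gel and running buffer, since added NaCl alone is unreliable. Put blocks and vesicles in 50 mM HEPES, 500 mM NaCl, pH 7.6, filter-washing the blocks five times, and run cold 0.5× TAE gels. Dense origami may tolerate this poorly, so image it. If it deteriorates, try more NaCl, then the least magnesium that preserves it, repeating the anchor-free control each time.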